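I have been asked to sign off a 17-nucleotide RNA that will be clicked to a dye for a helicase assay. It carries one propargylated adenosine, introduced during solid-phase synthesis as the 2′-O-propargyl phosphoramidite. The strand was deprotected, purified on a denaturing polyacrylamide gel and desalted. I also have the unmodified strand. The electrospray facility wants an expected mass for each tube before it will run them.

Does the gel change what I should expect? It would if the propargyl sat on adenosine N3. That adduct opens its six-membered ring and loses a formyl group during denaturing gel purification, so +38 Da becomes +28 Da. But this group came in on the ribose 2′ oxygen. The adenine is untouched, and nothing has activated it towards water. Simple addition is therefore right. I will submit the unmodified mass for the control and that mass plus 38.02 Da for the product, and sign off if both match.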